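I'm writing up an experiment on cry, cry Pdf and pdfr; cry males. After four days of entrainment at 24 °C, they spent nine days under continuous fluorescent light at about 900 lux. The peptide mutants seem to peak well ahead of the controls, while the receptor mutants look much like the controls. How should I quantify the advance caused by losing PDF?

These peaks arise from a fading rhythm combined with continuing light input. Removing CRY lets flies stay rhythmic in constant light, but their visual system still responds. When PDF signaling is also gone, brightness affects when they are active, for reasons that remain unclear. In dim light, both of your double mutants could peak several hours after the controls, which would scarcely move. Your advance may therefore hold only in brighter light, and repeating 900 lux would never show that.

Here is how I would proceed.

1. Run all three genotypes at about 30, 300 and 1,000 lux, with roughly 30 males in each group. Measure beside the tubes, preserve your entrainment schedule, and confirm that every shelf stays at 24 °C. Document the lamps and, if you can, their irradiance.
2. Keep the nine-day recording, but estimate phase from a cosine fitted to each male's second day. After four or five cycles, too little mutant rhythm remains for dependable fits.
3. Give the period and percentage rhythmic for all nine groups. Many double mutants will score arrhythmic, and a period about two hours short already contributes some earliness by day two.
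4. Average the peaks circularly. For each mutant and intensity, subtract the cry mean and convert the answer using ((difference + 12) mod 24) − 12. Negative values mean earlier activity. Bootstrap males within groups to test for changes across intensities, and insert extra levels wherever a jump nears twelve hours.
5. Replicate the full set, since two or three hours of disagreement between runs is possible.

Reserve an unqualified "advance" for a difference that stays negative throughout. For now, say that activity peaked earlier at 900 lux and that dimmer light may reverse this. To argue that the clock moved, you would also need PER amplitude and nuclear versus cytoplasmic localization in the fifth small ventral lateral neuron and CRY-positive dorsal lateral neurons.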